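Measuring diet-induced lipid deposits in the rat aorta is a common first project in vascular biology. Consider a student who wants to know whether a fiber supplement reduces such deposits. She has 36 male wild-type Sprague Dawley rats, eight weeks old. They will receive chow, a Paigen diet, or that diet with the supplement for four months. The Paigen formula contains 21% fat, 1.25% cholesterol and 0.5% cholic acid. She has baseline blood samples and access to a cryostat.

The suitability of this diet depends on genotype. In rats lacking ApoE, it can cause the sudden death of a whole cohort inside two weeks, apparently from fluid in the lungs. Rats carrying human ApoE2 are also vulnerable. Poor lipoprotein clearance is the likely reason, and long experiments in those animals call for chow or a gentler diet first tested for survival.

The student's rats are wild-type. Their clearance is intact, and they can be expected to tolerate the formula for the four months. She needs no diet change or separate survival pilot, and follows the standard procedure.

1. Assign cages randomly to the three groups, with several cages in each. The chow group will show how much deposition the diet itself adds.

2. Feed the diets with normal daily care, weekly weighing and periodic lipid measurements. Responses to these diets vary among laboratories, so review the health records to confirm that the colony behaves as expected.

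3. At four months, euthanize the rats, perfuse the hearts, and freeze the aortic roots in embedding medium. Avoid paraffin, because the processing removes the fat to be measured.

4. Collect ten sections through the valve at intervals of about 180 µm, beginning at the same landmark in every heart. Stain them with Oil Red O.

5. With the group labels hidden, trace the stained plaque and the root. Calculate 100 × stained plaque area / root area for each section, and average the ten values to obtain one per rat.

6. Compare the unsupplemented Paigen group with the chow group, and then compare the two Paigen groups. Report differences with confidence intervals, allowing for shared cages.

Rats resist atherosclerosis, so small values are to be expected. If the diet adds no measurable deposits, the experiment cannot show whether the supplement prevents them.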